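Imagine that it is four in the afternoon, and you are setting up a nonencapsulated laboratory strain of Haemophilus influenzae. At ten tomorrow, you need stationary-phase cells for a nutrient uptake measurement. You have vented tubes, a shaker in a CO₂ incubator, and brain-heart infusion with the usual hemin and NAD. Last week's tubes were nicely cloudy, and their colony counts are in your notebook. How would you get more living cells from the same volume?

Start the broth at pH 9.0. Autoclave it first, let it cool, bring it up with 1 M sodium hydroxide and filter-sterilize it. Add 10 micrograms of hemin and 2 micrograms of NAD per milliliter at the last moment, because NAD breaks down in alkali.

Most of you would have stayed near 7.4 for fear of harming the cells. But they tolerate that alkaline beginning, and they make acid as they grow. The added base probably soaks up that waste, and by morning you can expect around four times as many live cells. When the clock fixes your harvest, choose the pH by what survives until then.

Now, the support for this is limited, and nine is not a proven optimum. Put equal inocula into broth at 7.5, 8.5 and 9.0 on three different days, and measure final pH and colony counts at harvest. Cloudiness won't tell you, since dead cells are cloudy too. Check that your uptake assay is unaffected as well.

Finally, don't do this in broth with added ornithine. Strains that decarboxylate it raise the pH themselves and can die off almost completely overnight.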